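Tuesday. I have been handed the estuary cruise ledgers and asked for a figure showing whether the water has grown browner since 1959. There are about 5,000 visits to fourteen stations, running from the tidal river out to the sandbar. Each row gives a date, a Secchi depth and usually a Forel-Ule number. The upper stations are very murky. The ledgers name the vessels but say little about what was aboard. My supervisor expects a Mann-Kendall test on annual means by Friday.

A quick test could report the purchase of a colour kit as browning. Classes 1-11 come from the Forel set and 12-21 from the Ule set. If early crews had only the first, class 16 water went down as 11 at most. A clean step midway through a record can alone give a tau near 0.5, with every value looking legal.

So I will leave the outlier filter off for now, since it might discard the only correct early readings. First I'll see whether the ledgers numbered the Ule tubes separately, then set anything outside 1-21 to missing. I'll plot class counts by year, pooling stations that shared gear, and list annual maxima with the shares of blanks, 11s and readings from 12 up.

The murky samples matter most, because clear water wouldn't need the brown tubes anyway. I'll redo those summaries for Secchi depths of 2 m or less. That cutoff rests on thin evidence, so I'll move it to where Ule classes are common in years that clearly had both sets.

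Those years also give me p, the share of comparable turbid samples reaching 12. A year with n turbid samples should have about n × p high readings. If I expect dozens and find almost none, I'll call it probably capped, documented or not. Heaped 11s or extra blanks would make me surer, while notes of green blooms would make me cautious.

If high classes run throughout, I keep everything. Otherwise my trend starts when they appear consistently, and one stray early year won't count. Could I save the early clear-water rows? No, that would bias those years towards clear water, so the capped period goes whole. If the remainder is too short, I'll analyse Secchi depth, remembering that whole metres may conceal change upriver.

Finally, I'll compare periods at matched station, season and Secchi depth. A ceiling that lifts everywhere together without a transparency change points to equipment. Friday's figure will show the trend before and after exclusion.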